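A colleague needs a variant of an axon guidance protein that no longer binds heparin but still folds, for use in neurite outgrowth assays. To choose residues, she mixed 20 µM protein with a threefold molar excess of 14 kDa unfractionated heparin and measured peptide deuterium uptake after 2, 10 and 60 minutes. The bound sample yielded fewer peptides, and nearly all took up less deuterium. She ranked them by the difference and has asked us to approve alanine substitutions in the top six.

The constructs should wait until the map has been repeated with much less heparin. A long chain can hold several proteins through fairly indiscriminate charge contacts and may promote aggregation. Even a 1:1 mixture can therefore look protected throughout and lose peptides. Her ranking may be picking out protein–protein contacts, while the real site could lie among the missing peptides.

The essential change is to put protein in excess and titrate.

1. Prepare five proteins per chain, with 2:1 and no-heparin samples in parallel. The dose in mg/mL is protein (µM) × chain mass (kDa) / (1000 × ratio). She needs 0.056 mg/mL for 5:1 and 0.14 mg/mL for 2:1, compared with the 0.84 mg/mL she used.
2. Verify binding in the exchange buffer, for instance by size exclusion, as salt weakens the interaction.
3. Add 10- and 30-second labels. Protection from scarce heparin could be gone by her first time point.
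4. Try all three conditions with deuterium, since digestion alone cannot expose global protection. Compare peptide recovery, uptake and envelope shape. Examine bimodal peaks before averaging, because aggregates, tight complexes or mixed free and bound molecules can produce them.
5. Adopt the lowest dose that reproducibly protects a limited area and preserves coverage. Go lower if the present symptoms persist, or slowly higher if nothing responds.

She should then pick mutations from regions that respond at the lowest dose and strengthen at the next, especially where they form a positive surface patch. Regions appearing only at higher doses may be indirect, and neutral or disordered segments may reflect folding or self-association. Unchanged regions remain possible contacts because binding is incomplete. Each variant needs binding and folding checks before it goes onto neurons.

Support for this starting ratio is limited, and labs disagree, so she should judge it by her own titration. Weak binding or physiological salt may call for more heparin.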